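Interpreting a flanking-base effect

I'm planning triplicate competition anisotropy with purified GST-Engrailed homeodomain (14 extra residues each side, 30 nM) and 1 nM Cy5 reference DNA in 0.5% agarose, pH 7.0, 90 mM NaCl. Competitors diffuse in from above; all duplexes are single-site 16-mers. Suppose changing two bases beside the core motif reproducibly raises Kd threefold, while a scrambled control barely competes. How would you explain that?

GST is bulky and dimerises, so it is worth asking whether the tag could produce this difference. It would have to favour one competitor over another that differs by only two bases. Your duplexes are the same length and each carries one site, leaving little scope for a dimer to gain avidity, and the extra residues separate GST from the binding surface. Any general effect on affinity or active protein concentration is shared and should largely cancel in the Kd ratio. The scrambled control also confirms that binding is sequence-specific.

I would therefore interpret the result as a real preference of Engrailed for the original flanking bases. A threefold rise in Kd costs RT ln 3, or about 0.65 kcal/mol at room temperature, which is a reasonable size for a flanking effect. Homeodomains contact DNA beyond the TAAT core, through the N-terminal arm in the minor groove, the recognition helix and backbone interactions. Your substitutions most likely weaken those contacts, either directly or by changing local groove width or flexibility.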